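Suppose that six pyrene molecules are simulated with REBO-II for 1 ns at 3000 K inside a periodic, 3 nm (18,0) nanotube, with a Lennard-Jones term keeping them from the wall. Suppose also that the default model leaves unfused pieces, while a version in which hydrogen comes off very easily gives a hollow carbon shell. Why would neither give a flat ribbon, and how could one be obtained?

Fusion requires carbons to give up hydrogen and bond to each other. At standard strength, too much hydrogen stays attached for this to finish within a nanosecond. Loosening it permits ribbons, but only over a narrow range, past which carbon can clump or close up. Closure may happen because too few hydrogens remain to cap the edges, although that explanation is unproven and hydrogen-free carbon can form a flat, defective ribbon.

The adjustment must therefore be small. The C–H attraction falls off as exp(−βr), so increasing β from 1.4344 to 1.54 Å⁻¹ reduces it by about a tenth at bonding distance. The isolated bond energy drops from about 4.5 to 3.8 eV. The value itself comes from tuning to a known ribbon product.

Both shells and ribbons contain hexagons, so pair the hexagon count with the guests' mean distance from their best-fit plane. Change only β, retain all hydrogen, and start at 1.54. Step downward by 0.01 for clumped or curled carbon, or upward by 0.01 for lingering hydrogen-rich fragments.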